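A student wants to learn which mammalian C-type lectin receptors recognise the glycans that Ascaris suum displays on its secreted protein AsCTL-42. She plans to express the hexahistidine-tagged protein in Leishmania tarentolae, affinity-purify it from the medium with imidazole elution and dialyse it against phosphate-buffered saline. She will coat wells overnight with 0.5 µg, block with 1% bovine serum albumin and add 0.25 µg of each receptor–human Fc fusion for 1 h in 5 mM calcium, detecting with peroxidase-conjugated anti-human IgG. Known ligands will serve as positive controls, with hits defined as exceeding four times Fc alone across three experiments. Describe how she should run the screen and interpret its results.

I start with what a receptor–Fc screen relies on: the coated material must carry the glycans of interest, as native pathogen material does. Here the gene supplies only the worm's polypeptide, and Leishmania supplies the sugars. L. tarentolae makes fairly simple, mannose-containing and biantennary N-glycans, and cannot be expected to reproduce nematode features such as phosphorylcholine substitution or distinctive fucosylation. That replaces the very thing she wants to test.

I also wonder about Leishmania glycoconjugates surviving a single affinity step, since dialysis would retain large ones. Avid Fc dimers could detect small amounts, and neither Fc alone nor known ligands would expose this. An unrelated glycoprotein made identically and a mock purification would help, but even perfectly pure protein would carry the wrong glycans.

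So I expect any glycan-dependent hits to reflect Leishmania glycosylation, most plausibly through mannose-binding receptors, while true Ascaris receptors could be missed. The fourfold threshold cannot distinguish these outcomes. She should instead purify native AsCTL-42 from worm excretory–secretory products, for example with an antibody raised against the recombinant protein, and confirm that it is glycosylated. She can then run her assay in calcium-containing Tris or HEPES saline, with blocked-only wells, EDTA, competing sugars and deglycosylated or periodate-treated protein. PNGase F alone may miss core α1,3-fucosylated glycans, so I would include PNGase A analysis. Only glycan-dependent binding to native protein answers her question. Recombinant hits remain candidates, including possible protein–protein interactions or AsCTL-42 itself binding glycans on the fusions.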